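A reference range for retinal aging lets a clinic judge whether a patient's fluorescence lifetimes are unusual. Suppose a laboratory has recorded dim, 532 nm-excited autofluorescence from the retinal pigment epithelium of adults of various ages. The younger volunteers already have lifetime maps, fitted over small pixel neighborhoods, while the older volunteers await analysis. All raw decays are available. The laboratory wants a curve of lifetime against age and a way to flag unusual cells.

Sum each cell's photons before fitting two exponentials, and process every age group identically. Expect longer mean lifetimes than neighborhood fits give, possibly because pooling reveals the sparsely sampled slow tail. Mixing methods could therefore mimic aging. The offset can vary with photon count and fitting algorithm, and results across laboratories are mixed, so measure it by analyzing your recordings both ways. Individual fit components repeat poorly even after pooling. Flag cells by their phasor coordinates, the photon-weighted averages of cos(ωt) and sin(ωt), where t is arrival time and ω is 2π times the laser repetition rate.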